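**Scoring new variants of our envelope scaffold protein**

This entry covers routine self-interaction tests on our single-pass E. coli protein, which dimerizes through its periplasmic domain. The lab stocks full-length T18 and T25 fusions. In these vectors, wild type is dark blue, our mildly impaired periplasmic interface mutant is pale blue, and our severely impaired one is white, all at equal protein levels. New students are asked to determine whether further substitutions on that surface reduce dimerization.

Use the stocked full-length fusions and read the plates directly. Anchored constructs sometimes stay positive regardless of interface damage, and the remedy then is to express the periplasmic domain alone in the cytoplasm. Here even a mild defect lowers the color, so that masking is absent and recloning is unnecessary.

1. Put the new substitution into both plasmids, because a wild-type partner could soften its effect.
2. Transform the reporter strain with that pair, and separately with wild type, both reference mutants and empty vectors. These controls define the scale.
3. Spot several independent transformants of each on one plate containing X-gal at 40 µg/mL and IPTG at 100 µM, so that all experience the same conditions.
4. Incubate at 30°C overnight and inspect the references first. Their usual order confirms that the plate can distinguish defects.
5. Immunoblot any variant lighter than wild type, since instability also reduces color. Record it as weakened if its abundance is normal.
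6. Test function in a separate assay, because reduced dimerization does not tell you whether activity rises or falls.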